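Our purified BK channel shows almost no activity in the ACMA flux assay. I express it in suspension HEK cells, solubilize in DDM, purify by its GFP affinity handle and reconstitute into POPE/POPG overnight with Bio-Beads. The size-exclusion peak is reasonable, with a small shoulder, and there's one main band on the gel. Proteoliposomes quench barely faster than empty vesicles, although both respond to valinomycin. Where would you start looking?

My main suspect is loss of activity through delipidation in DDM, though I would check calcium first because that takes minutes. The valinomycin response shows that your vesicles hold a potassium gradient, but says nothing about the channel.

1. Make sure BK is activated. Compare EGTA with about 100 µM free external calcium, which reaches channels whose sensors face outward. Paxilline should block any real flux.
2. Protect the protein during purification. Add CHS to the DDM at 1:5 to 1:10 by weight, keep about 0.1 mg/mL phospholipid in wash and column buffers, and maintain at least 150 mM KCl. Reconstitute the peak center the same day, excluding the shoulder. Inactive channels can still give respectable peaks.
3. Check incorporation by floating the vesicles through sucrose and following GFP. If little floats with the lipid, add Bio-Beads in stages and compare protein-to-lipid ratios of 1:50, 1:200 and 1:1,000 by weight.
4. Consider residual detergent if the valinomycin quench is smaller than in empty vesicles, and add another change of beads.

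Run the calcium test and flotation on your existing material. Good incorporation without flux justifies a new preparation with lipids, or in digitonin or GDN. Before that, patch cells expressing the same construct. If their currents are poor, move the GFP or test an untagged version.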